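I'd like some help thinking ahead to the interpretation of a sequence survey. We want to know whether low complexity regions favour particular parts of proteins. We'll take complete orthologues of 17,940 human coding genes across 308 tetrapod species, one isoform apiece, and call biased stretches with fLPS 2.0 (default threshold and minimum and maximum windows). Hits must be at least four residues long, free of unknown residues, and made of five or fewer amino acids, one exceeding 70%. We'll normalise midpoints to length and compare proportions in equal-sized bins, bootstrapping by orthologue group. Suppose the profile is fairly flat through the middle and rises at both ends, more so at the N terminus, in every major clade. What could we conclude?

I start with what fLPS responds to, which is an improbable concentration of particular residues relative to background composition. It has no score for being near a terminus. If biased stretches were scattered without preference, I would expect a flat profile with some depletion at the extremes, because a region's midpoint cannot lie closer to an end than half its length.

Could the threshold and windows turn that into two peaks? They certainly affect which stretches are found, and a protein's end can limit how far a hit extends. But the same criteria apply along the sequence, and hits are trimmed to their most biased portion. With the additional 70% purity requirement, these are mostly compact tracts that should be recognised wherever they sit. The settings would need to favour terminal tracts enough to overcome the geometric depletion, and I see little reason to expect that. Shuffling residues within proteins and rerunning the pipeline would provide a useful baseline.

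I also wonder what else could supply terminal hits. Misannotated starts could add some, but complete orthologues and a recurring pattern across clades, including well-annotated species, make that an unlikely main explanation, and it would not explain the C-terminal rise. Leucine-rich signal peptides and alanine, glycine or proline runs encoded by GC-rich first exons could contribute appreciably at the N terminus. Those are real biased stretches, however, so they would help explain the pattern. Splitting the profile by dominant residue would show their contribution.

I would conclude that near-pure low complexity regions, as defined here, are enriched towards both ends of these tetrapod proteins, especially the N terminus, and that the pattern is shared across the major clades, probably in large part through common ancestry. Position alone would not tell me whether selection favours them there or termini simply tolerate them better.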